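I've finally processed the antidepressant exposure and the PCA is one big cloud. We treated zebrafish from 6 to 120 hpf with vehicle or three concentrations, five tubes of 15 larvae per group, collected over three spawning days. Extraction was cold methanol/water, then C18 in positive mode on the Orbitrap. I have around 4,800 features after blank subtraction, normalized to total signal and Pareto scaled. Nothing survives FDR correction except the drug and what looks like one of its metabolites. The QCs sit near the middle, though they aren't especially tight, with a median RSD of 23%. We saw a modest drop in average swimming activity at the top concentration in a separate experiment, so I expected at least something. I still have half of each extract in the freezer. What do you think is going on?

Most likely a modest effect is buried under spawning day variation and analytical noise. Five tubes per group, 23% RSD and 4,800 tests leave little power.

Color the PCA by day and injection order. Correct any drift using the QCs, remove drug-related features and those above 30% RSD, and collapse adducts and isotopes. Then try quotient normalization, log transform, and test a dose trend with day as a blocking factor, provided doses were spread across days.

Coverage is the next suspect, since C18 barely retains many neurotransmitters. I'd spend the remaining extract on a targeted HILIC panel covering monoamines, their metabolites and precursors, with labeled standards.

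If that's also flat, whole larvae may be masking a brain effect. Next time, try heads, with eight to ten pools each of vehicle and top dose. If only some larvae swim less, consider profiling scored larvae individually, since pools blend responders with the rest. Singles can match a pool's untargeted coverage, but this varies between labs, so pilot both first.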